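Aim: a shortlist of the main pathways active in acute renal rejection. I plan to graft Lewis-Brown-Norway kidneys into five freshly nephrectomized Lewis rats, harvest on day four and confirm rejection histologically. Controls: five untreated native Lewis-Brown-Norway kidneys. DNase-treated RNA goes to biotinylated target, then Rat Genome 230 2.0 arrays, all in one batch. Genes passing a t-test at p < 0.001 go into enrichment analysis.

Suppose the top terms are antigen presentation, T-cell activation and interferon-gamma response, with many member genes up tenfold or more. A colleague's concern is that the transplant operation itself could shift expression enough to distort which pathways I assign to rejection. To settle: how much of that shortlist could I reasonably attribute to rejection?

I'll begin with what separates these grafts from the controls besides rejection. The kidney genotype and array batch match, but only the grafts have undergone ischemia, reperfusion, denervation and a change in filtration load. None of that cancels against an untouched kidney, and a t-test at p < 0.001 will pass a consistent surgical effect as readily as an immune one.

Could surgery produce these particular terms, though? Reperfusion injury recruits macrophages and some T cells, and can raise MHC and chemokine expression, so there is overlap. By day four after an uncomplicated transplant, however, I would expect mainly tubular injury and repair signals, with adaptive immune genes up perhaps two- or threefold as a rough estimate. To overturn the reading, surgery would have to drive a coordinated tenfold T-cell and interferon-gamma program by itself. That is unlikely, whereas a Lewis host recognizing Brown Norway MHC should do exactly this, and the histology provides independent support.

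I also wonder about cell composition. Normal kidney contains few lymphocytes, so an infiltrate produces large fold changes even without increased expression per cell. That limits claims about regulation within cells, but the infiltrate is itself part of rejection, so the attribution holds.

I would therefore attribute essentially all three leading terms to rejection: antigen presentation, T-cell activation and the interferon-gamma response. I would not assign every gene's full fold change to it, and I would treat any lower-ranked terms for wound healing, complement, oxidative stress or reduced tubular transport and metabolism as potentially mixed. Day-four Lewis-Brown-Norway grafts into Lewis-Brown-Norway recipients, with matched ischemia times, would apportion those if they matter. For a shortlist of the dominant pathways, the planned comparison is adequate.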